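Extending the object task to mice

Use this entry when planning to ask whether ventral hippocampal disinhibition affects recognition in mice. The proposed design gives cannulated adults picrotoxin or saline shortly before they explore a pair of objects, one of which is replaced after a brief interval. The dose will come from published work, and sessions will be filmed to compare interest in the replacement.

1. Check the dose against saline before committing a cohort. In male Lister hooded rats, 100–150 ng per side depresses sampling and can cause shakes in the majority and sometimes seizures, without aversive procedures. Findings are uneven across laboratories, so look for similar trouble in mice.

2. Score signs for 30 minutes, along with sampling, locomotion and (new − old)/(new + old). Seizure activity, scant sampling and disturbed recognition or novelty processing are all candidates for a low index.

3. If signs or low sampling emerge, try reducing the dose and equating sampling, then reassess. Persistence without these or hyperactivity favors a true impairment over side effects. Disappearance fits both removed confounds and insufficient disinhibition.

4. Include counterbalanced dorsal muscimol when you need to establish hippocampal dependence. It lowers those rats' preference at one minute, whether through memory, novelty processing or overactivity.

5. Proceed with a dose that passes these checks. Otherwise, claim only diminished novelty preference, and publish the signs and sampling times beside it.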